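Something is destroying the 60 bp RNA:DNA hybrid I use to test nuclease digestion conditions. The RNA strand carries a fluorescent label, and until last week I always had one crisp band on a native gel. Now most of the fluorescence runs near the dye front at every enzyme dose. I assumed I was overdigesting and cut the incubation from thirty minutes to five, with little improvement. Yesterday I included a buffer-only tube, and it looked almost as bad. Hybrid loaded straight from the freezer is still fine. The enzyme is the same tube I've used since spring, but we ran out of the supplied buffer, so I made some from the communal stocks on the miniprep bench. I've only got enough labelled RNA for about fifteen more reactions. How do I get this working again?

Your homemade buffer is almost certainly the problem, most likely through RNase A from the miniprep bench. The buffer-only tube shows that your enzyme isn't needed for the damage, and RNase A can attack hybrids, particularly at low salt.

Replace the supplied buffer, or remake it from unopened RNase-free stocks and water. Work away from that bench with clean pipettes, filter tips and fresh tubes. Autoclaving won't reliably rescue the old batch.

Then spend four reactions, incubating for thirty minutes and running a little freezer hybrid alongside:

- Hybrid in its storage buffer checks your tubes and handling.
- Hybrid in the suspect buffer should reproduce the damage.
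- Hybrid in new buffer should stay intact.
- Hybrid in new buffer with enzyme should give your old digestion pattern. If only this one misbehaves, replace the enzyme, which may have been contaminated since.

Save half of each sample. If the new buffer also fails, run these on a denaturing urea gel. Full-length RNA means the strands are separating, so check for omitted salt. Fragments mean lingering RNase or chemical hydrolysis, so change the water, check the pH and avoid heating with magnesium.

Murine RNase inhibitor at 1 U/µl is useful insurance and doesn't block RNase H. Once things work, freeze the buffer and hybrid in single-use aliquots.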